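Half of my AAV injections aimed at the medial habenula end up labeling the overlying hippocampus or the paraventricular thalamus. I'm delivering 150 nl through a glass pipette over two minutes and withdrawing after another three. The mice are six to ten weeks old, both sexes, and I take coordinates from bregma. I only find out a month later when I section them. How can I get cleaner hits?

I'd cut the volume to 20 to 40 nl and check your targeting with dye before using more virus. The medial habenula is only a few hundred microns wide and borders the third ventricle, so 150 nl will spill even from a perfect placement. Deliver it at 10 to 20 nl per minute through a beveled tip about 20 microns across, wait ten minutes, and withdraw slowly. Your short wait probably lets virus run up the track into the hippocampus. Watch the meniscus to confirm the volume, and wipe the pipette before entry.

The next suspect is depth, since the hippocampus lies above your target and the paraventricular thalamus just below. Level bregma and lambda to within 0.05 mm, and check left against right too. A reasonable starting point is 1.5 to 1.7 mm posterior, 0.2 to 0.3 mm lateral and 2.6 to 2.8 mm below the skull, to be calibrated on your rig. Narrow the age range to eight to ten weeks, and scale the posterior coordinate by each animal's bregma to lambda distance divided by 4.2 mm.

For same-day feedback, inject fluorescent beads or dye into three or four mice and section immediately. Your existing sections can help too. A correctly placed tip with a wide halo means excess volume, while label along the track means reflux. A consistent offset calls for new coordinates, and scattered tips suggest leveling errors or a bending pipette. Label lining the ventricle usually means you're too medial or shallow. Adding a few beads to the virus will mark future sites.

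If the sagittal sinus or ventricle keeps getting in the way, approach from the side at 10 to 20 degrees, recalculating the entry point and depth. If spread remains a problem, use a Cre-dependent virus in ChAT-Cre mice for the ventral medial habenula, or Tac1-Cre for the dorsal part. ChAT-Cre in particular makes spill into those two neighbors much less consequential.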